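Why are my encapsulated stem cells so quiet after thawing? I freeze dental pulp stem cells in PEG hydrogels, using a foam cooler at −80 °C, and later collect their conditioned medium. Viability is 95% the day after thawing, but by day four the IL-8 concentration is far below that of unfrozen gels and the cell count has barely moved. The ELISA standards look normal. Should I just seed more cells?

Check your cooler first. Nominally equivalent models can differ about threefold in cooling time, and overly rapid freezing may leave cells that stain live yet secrete little, stop dividing and eventually die.

Run a temperature logger in a vial of freezing medium, with your usual load, about four times. Going from −10 to −40 °C should take roughly half an hour. If yours is faster, add insulation and recheck. Your symptoms alone don't prove the cause, so freeze new gels and compare death, cell totals and IL-8 with unfrozen controls through day four.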